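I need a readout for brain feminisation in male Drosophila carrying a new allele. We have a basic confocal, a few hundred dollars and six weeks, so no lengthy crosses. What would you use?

I'd score the male-enlarged protocerebral regions in nc82-stained brains: the arch above the central complex, the ring around the mushroom body peduncle, their lateral junction and the pars intercerebralis region. They are visible in raw slices and separate the sexes better than the dimorphic glomeruli, and feminisation should shrink them. This needs no reporter crosses, and nc82 from DSHB plus one secondary should fit your budget.

Compare mutant males with background-matched control males and females, aiming for 15 to 20 brains each, five to seven days old and reared at equal density. Fix in 4% paraformaldehyde for 20 to 30 minutes, wash in PBS with 0.3% Triton, and block in 5% goat serum. Use nc82 at about 1:30 for two to three days at 4°C, then secondary at 1:500 for as long. Include every group in each batch, keep the dorsal brain intact, and mount antennal lobes upwards with spacers, because squashing ruins volume measurements.

Image the central brain at 40x with 1 µm steps. Spend two weeks learning the features at matching depths and confirming that you can sex fresh controls blind with almost no errors, leaving three for the experiment and one for analysis. Partly feminised brains may still look male, so for subtle effects, register the stacks with CMTK or ANTs and measure these regions' volume.

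For support, segment the male-enlarged glomeruli DA1 and VA1v blind in Fiji or 3D Slicer. Average the two sides and normalise to antennal lobe volume. Include a glomerulus with little dimorphism, such as DM2, to help distinguish feminisation from general undergrowth.

Ask a fly lab now for some anti-FruM, which makes the best second readout and your fallback if the anatomy proves hard to score. Males have distinct clusters of stained nuclei and females have essentially none. It becomes my first choice if your gene probably acts at or upstream of fru splicing, although normal staining won't exclude changes in dsx or downstream genes.

If the allele is dominant or X-linked, one cross of mutant virgins to a stock carrying both fru-GAL4 and UAS-mCD8::GFP also lets you count mAL neurons, about 30 per side in males and five in females. That is worth starting in parallel, because normal neuropil volumes can hide changes in individual circuits.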